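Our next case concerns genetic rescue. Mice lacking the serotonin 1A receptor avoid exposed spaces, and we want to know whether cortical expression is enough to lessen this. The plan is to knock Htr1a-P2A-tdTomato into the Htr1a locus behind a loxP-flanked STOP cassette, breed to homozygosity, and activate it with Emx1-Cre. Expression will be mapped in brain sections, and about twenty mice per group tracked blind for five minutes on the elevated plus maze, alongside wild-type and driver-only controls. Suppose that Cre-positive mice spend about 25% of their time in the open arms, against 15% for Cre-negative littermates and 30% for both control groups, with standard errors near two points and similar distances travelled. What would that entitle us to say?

I start with what open-arm time responds to, which includes general activity as well as avoidance. Similar distances make hyperactivity unlikely, and driver-only mice match wild types, so Cre alone isn't producing the shift. If no working receptor had been restored, I would expect about 15%. The observed gain is ten points with a standard error near 2.8, or roughly three and a half standard errors.

I do wonder about P2A, which leaves about 18 extra amino acids on the receptor's C-terminus. Red fluorescence reports translation, so cells would glow even if that tail spoiled signalling. But a crippled receptor would pull the mice towards the knockout value. To create a false rescue, the tail would have to confer some new activity, which nothing here suggests. At most, it might make me underestimate the effect.

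I also ask where the receptor returns. Emx1-Cre reaches excitatory neurons in neocortex, hippocampus and related pallial structures, including parts of the amygdala. Leak through the STOP would be shared by Cre-negative littermates, and unexpected activation in the raphe should show in the planned sections.

With the expected expression map, I would conclude that restoring the receptor in the Emx1 lineage, meaning cortex broadly, is sufficient to lessen open-arm avoidance in otherwise deficient mice. Roughly two-thirds of the deficit is recovered, although the remaining five points are too uncertain to establish whether rescue is partial or complete. This doesn't show that cortical receptors are necessary, or whether they act during development or adulthood.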